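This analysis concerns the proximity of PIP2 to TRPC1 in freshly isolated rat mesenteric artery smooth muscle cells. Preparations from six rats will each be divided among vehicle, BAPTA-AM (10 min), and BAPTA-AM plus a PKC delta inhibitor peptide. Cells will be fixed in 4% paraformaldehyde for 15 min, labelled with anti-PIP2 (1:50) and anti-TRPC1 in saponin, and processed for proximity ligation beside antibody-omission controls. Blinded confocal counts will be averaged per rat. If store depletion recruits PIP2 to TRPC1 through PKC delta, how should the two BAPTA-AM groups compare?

Over the ten minutes of loading, a cell takes up BAPTA-AM and cleaves it, trapping a chelator that captures calcium leaking from the sarcoplasmic reticulum. The stores drain and, under the hypothesis, PKC delta promotes the association of PIP2 with TRPC1. That state could conceivably fade before fixation, but the trapped chelator keeps opposing refilling, so a brief wash should not reverse it.

The inhibitor must reach the kinase before this sequence begins. A cell-permeant peptide applied beforehand and kept present would do so.

After fixation, PIP2 remains more mobile than the channel because paraformaldehyde crosslinks lipids poorly. Some may move or be lost during labelling. However, saponin acts mainly on cholesterol and largely spares phospholipids, and all groups receive the same treatment. Erasing the comparison would require extensive loss or redistribution, whereas some weakening of the contrast is more likely.

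BAPTA-AM alone should therefore give more puncta per cell than BAPTA-AM plus inhibitor. The inhibitor group should fall towards the vehicle level, approaching it if recruitment depends wholly on PKC delta and inhibition is complete. This pattern across the six rats would support PKC delta-dependent proximity within roughly 40 nm, without establishing direct binding.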